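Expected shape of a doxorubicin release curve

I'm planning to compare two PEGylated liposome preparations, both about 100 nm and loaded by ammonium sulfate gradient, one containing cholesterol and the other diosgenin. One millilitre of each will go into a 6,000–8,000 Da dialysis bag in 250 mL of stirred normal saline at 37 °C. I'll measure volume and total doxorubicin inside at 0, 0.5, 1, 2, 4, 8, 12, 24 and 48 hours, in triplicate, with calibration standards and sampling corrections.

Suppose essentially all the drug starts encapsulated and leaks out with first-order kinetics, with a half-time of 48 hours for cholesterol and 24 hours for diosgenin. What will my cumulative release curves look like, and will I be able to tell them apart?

Your doxorubicin has to leave the liposome, cross the bag and disperse in the bath before you count it as released. The first place it could be left behind is the bag fluid, since your assay counts free and encapsulated drug together. At about 540 Da, though, it is far below the cutoff, and a stirred 1 mL bag should clear it with a half-time of very roughly an hour. The membrane would need a half-time of many hours to account for the sustained release or blur your comparison. With a one-hour half-time, it adds an initial lag and lowers the later values by only about one to three percentage points.

Once outside, the drug could diffuse back, but the 250-fold volume ratio leaves only about 0.4% inside at equilibrium. Some may adsorb to the membrane or degrade in the bath, but neither changes the amount remaining in the bag fluid appreciably. Drug still encapsulated sits in an acidic interior where it is fairly stable.

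Finally, water movement or sampling could change the concentration without any release. Your volume measurements and sampling corrections cover that, provided the total assay disrupts the liposomes as usual.

You should therefore see two smooth curves that rise and gradually flatten, close to 100 × (1 − 2^(−t/half-time)), with a small lag at the start. Before allowing for that lag, cholesterol gives about 6%, 11%, 16%, 29% and 50% release at 4, 8, 12, 24 and 48 hours, while diosgenin gives about 11%, 21%, 29%, 50% and 75%. Neither will reach a plateau. The points up to 2 hours will probably overlap, but separation should emerge by 8–12 hours, and the gaps of roughly 20 points at 24 hours and 25 points at 48 hours should be easy to resolve.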